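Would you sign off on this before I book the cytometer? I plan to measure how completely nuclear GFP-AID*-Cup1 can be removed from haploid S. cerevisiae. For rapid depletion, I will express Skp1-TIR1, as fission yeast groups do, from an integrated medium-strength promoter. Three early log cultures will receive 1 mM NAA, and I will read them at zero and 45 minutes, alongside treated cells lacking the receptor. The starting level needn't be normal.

Your single endpoint relies on speed that was demonstrated in another species. A modification can lose its advantage in a new host, however convincing its rationale, and one late reading cannot distinguish a process that is still running from one that has stopped short.

The modification here is the Skp1 tether, meant to help the ligase form. At 45 minutes your cells will probably still be losing GFP. You would record the remainder as the limit of the system and underestimate how completely it can work.

In budding yeast, attaching Skp1 actually weakens depletion, by a mechanism that remains unknown. Expect nuclear reporter to last about two hours with the fusion and about 20 minutes with plain TIR1. What the fusion offers is an almost undisturbed baseline, where plain TIR1 costs around 30%. You have said that you don't need that protection.

Before booking, replace the fusion with plain TIR1 and keep the promoter, NAA dose and receptor-free control. Read every few minutes through the 45-minute period, dividing background-subtracted fluorescence by its starting value, so that you can see it level off. If rebuilding the strain is impractical, book three hours and follow the fusion to its plateau.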